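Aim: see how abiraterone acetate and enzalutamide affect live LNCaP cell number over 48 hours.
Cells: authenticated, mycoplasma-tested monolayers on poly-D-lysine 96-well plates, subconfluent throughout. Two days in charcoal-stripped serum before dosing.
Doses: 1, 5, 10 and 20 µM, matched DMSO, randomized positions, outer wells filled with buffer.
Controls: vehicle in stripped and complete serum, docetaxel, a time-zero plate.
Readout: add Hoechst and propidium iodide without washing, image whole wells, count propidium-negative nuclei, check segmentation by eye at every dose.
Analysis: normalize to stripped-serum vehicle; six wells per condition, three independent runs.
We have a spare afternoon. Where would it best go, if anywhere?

Treated and vehicle wells are meant to differ only in drug exposure, so the count is vulnerable wherever a drug changes how cells are detected. Abiraterone acetate and enzalutamide could alter metabolism and cell size, which would distort an ATP or tetrazolium signal. Here each nucleus counts once, however active its cell. Arrest could change nuclear size or Hoechst brightness, but that matters only if segmentation fails, and segmentation is inspected at every dose.

Attachment could also differ, since LNCaP cells adhere weakly and stressed cells may loosen further. Poly-D-lysine and staining without a wash remove the main opportunity for selective loss, while whole-well imaging covers uneven distribution. Dead cells that float away or disintegrate would compromise a percentage of death, but they do not belong in a live count anyway. Early apoptotic cells can still exclude propidium iodide, which is an ordinary limit of defining life by membrane integrity.

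The highest doses could contain precipitate, particularly with poorly soluble abiraterone acetate. Particles mistaken for nuclei would show up in the existing image inspection, and the doses can be reported as nominal concentrations. Solvent, evaporation and plate position are dealt with by matched DMSO, buffered edges and randomization. Vehicle wells stay subconfluent, so crowding will not cap their growth and conceal an effect.

Stripped serum slows growth and leaves little androgen signaling to inhibit, so responses may be modest, and losses at 20 µM need not reflect androgen pathway blockade. The aim, however, concerns cell number, and the normalizing vehicle shares the same medium. The complete-serum wells show how much growth deprivation has already removed, the time-zero plate separates reduced growth from net loss, and docetaxel provides a reference response. Three independent runs supply the replication.

None of these differences has a likely route to a misleading count that the design leaves open, and an extra assay would be unlikely to change the interpretation. The afternoon is better spent on other work, with the experiment run as written.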